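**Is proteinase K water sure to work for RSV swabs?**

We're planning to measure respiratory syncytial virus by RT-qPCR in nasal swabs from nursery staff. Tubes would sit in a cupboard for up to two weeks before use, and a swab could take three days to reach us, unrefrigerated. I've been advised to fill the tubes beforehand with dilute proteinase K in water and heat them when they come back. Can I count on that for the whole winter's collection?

**Best answer**

You can count on the enzyme lasting in the cupboard, but whether RSV RNA lasts on your swabs needs a small check.

Dilute proteinase K stays active in plain water for over two weeks at room temperature. SARS-CoV-2 RNA in spiked nasal fluid keeps in that solution for three days at room temperature, as measured after QIAamp Viral RNA extraction. The enzyme may help by digesting nasal RNases, or intact virions and dilution may be enough. The definite gain from prefilling is that you can digest and heat a sample without taking off its cap.

Here is the procedure.

1. Dispense 1 mL of water containing 0.4 mg/mL proteinase K into each tube.
2. Have staff add the swab, close the tube and write down the time.
3. Keep it at room temperature and process it within three days.
4. Under appropriate containment, heat it unopened at 37°C for 30 minutes, then at 75°C for 30 minutes.
5. Extract RNA from 140 μL and elute in 40 μL.

That heating leaves cultured SARS-CoV-2 with no detectable infectivity. It isn't validated for your swab tubes, so handle them as infectious until inactivation is confirmed locally.

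Your plan goes beyond the known RNA stability in using another virus, real swabs and older enzyme solution. One comparison covers all three. Put a fresh RSV-positive swab in a tube filled two weeks earlier and divide the liquid under containment. Process some aliquots immediately and the others after three days at room temperature, using your own extraction kit.

I'd expect similar Cq values, although a rise in the held aliquots would mean arranging faster pickups. Once they agree, send the nurseries fresh prefilled tubes every fortnight and process each swab by its third day.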